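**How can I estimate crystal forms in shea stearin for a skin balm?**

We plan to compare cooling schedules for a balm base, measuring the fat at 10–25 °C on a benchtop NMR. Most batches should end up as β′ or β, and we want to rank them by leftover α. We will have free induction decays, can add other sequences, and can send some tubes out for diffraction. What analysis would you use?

**Best answer**

The fast signals from α and β/β′ crystals overlap in time, so the split you obtain depends on the curves you fit. In β/β′-rich cocoa butter, the conventional model (a Gaussian, a liquid term and one damped sinc held at 0.2 µs⁻¹) labels about a fifth of the signal α without support from diffraction. It can also pick the wrong main form at low solids. Fitting restricted distributions removes most of that excess, but the evidence is limited to one cocoa butter on one 23 MHz instrument at 0–25 °C. For shea, check first.

Prepare β/β′ controls spanning your temperatures and solids contents, with diffraction confirming they lack α. Include an α-rich control too. If the conventional model gives nearly zero α for the former and mainly α for the latter, keep it. A failure on the α-free controls reveals false α but does not tell you its cause.

If it fails, try this on the same controls:

1. Acquire about 100 µs of free induction decay, followed by CPMG echoes through the liquid decay.
2. Build an α set from exp[−½(t/T)²], taking 20 equally spaced T values between 11 and 13 µs.
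3. Build a β/β′ set from exp[−½(Bt)²]·sin(At)/(At), taking 40 equally spaced A values between 0.145 and 0.190 µs⁻¹.
4. Include 100 log-spaced exponentials, exp(−t/T), in each of three windows: 17–45 µs (also β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).
5. Optimise B on your shea data from around 0.06 µs⁻¹ and freeze it.
6. Solve for non-negative amplitudes across the entire decay. Divide each class sum by the total, merging the β/β′ sets.

Even in cocoa butter these fractions are only semi-quantitative, and α-rich samples show about a fifth false β/β′ with either model. Rank your schedules with the model that passes the controls, and confirm the winner by diffraction. If neither passes, rank by diffraction.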